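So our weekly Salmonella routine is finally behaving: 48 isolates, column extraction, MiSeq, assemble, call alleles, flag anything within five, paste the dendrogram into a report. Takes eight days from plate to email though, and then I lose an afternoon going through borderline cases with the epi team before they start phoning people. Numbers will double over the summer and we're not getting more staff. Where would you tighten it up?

I'd start with the epi handover, because doubling the isolates could more than double that afternoon.

1. Agree triage rules once. For example, phone for matches within five alleles in the past 60 days, watch those at six to ten unless there's a shared exposure, and go tighter for common Enteritidis clones. Test the rules on recent months, then discuss only exceptions.

2. Replace the pasted dendrogram with an automatic line list showing a stable cluster ID, nearest match, distance, dates and action. Have the pipeline start when the run ends. Unrelated isolates can fall within five alleles, so for clusters under investigation, automate a SNP tree with background isolates to check that cases share a branch while calls go ahead.

3. Run 48 twice a week, which cuts queueing and preserves depth. Putting 96 on a MiSeq v3 600-cycle run gives only about 30x before losses.

4. Move from columns to 96-well magnetic bead extraction, or the second run will eat the time you've saved. Validate it on a previous batch before summer.

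Timestamp one batch first to see where the days go. Sequencing takes two to three, so five or six overall is a reasonable target. If bench or instrument time still won't stretch, outsource the routine overflow.

It's also worth asking epi to send a standard exposure questionnaire at notification, so food histories are waiting when a cluster appears.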